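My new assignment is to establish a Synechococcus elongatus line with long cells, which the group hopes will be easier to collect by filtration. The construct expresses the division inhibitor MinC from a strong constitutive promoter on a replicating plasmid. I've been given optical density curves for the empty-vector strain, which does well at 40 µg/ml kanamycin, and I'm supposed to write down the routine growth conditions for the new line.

What stands out is a dosage-sensitive division protein on a plasmid whose copy number can vary. More kanamycin may select for more MinC, so this line might last only near 4 µg/ml. That estimate is borrowed from limited experience with BolA in Fremyella, so I must test it here. I'll set up 40, 20, 10, 5, 2.5 and 1.25 µg/ml, with plasmid-free cells alongside to see which doses still select. Because first-round growth can suggest a limit about four times too high, I'll only record a dose after several subcultures without blue pigment leaking into the supernatant.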